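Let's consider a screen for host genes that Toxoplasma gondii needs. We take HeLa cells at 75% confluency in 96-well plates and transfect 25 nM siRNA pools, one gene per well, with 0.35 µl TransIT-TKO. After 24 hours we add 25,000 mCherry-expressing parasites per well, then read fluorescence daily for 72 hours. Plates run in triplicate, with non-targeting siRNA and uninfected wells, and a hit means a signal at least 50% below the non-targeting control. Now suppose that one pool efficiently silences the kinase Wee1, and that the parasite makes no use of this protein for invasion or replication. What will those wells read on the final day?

If the parasite has no use for Wee1, my first expectation is control-level fluorescence. But mCherry reports how many parasites have accumulated, and that depends on having living cells to grow in. Toxoplasma growth assays are classically run on confluent, contact-inhibited fibroblasts, which barely divide and provide a stable lawn for days. I need to ask whether HeLa cells lacking Wee1 provide the same thing.

HeLa cells keep cycling even when crowded, and their p53 and Rb controls are disabled by papillomavirus proteins. They lean heavily on Wee1, which restrains CDK1 until DNA replication is complete. With efficient silencing, I expect DNA damage, premature mitosis, rounding and apoptosis, beginning within roughly one to two days and becoming extensive by the third. The final reading comes 96 hours after transfection.

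Would that loss be enough to halve the signal? The parasites arrive at 24 hours, so many should invade and begin dividing. Infection can also inhibit apoptosis and stall the host cycle, which may spare some cells. However, 25,000 parasites is only roughly one per cell, and only a fraction will invade successfully. Much of the final signal depends on egress at around two days and reinvasion of neighbouring cells, which by then will largely be dead or dying. Losing that second round alone could cost severalfold. The non-targeting and uninfected controls will not reveal the cause, and the triplicates will simply reproduce it.

So I expect the Wee1 wells to read well below the non-targeting control on the final day, probably past the 50% cutoff, and to score as a false hit caused by host cell death. I would run the same siRNAs on a parallel uninfected plate, measure nuclear counts or viability through 96 hours, and set aside hits whose parasite loss tracks host loss.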